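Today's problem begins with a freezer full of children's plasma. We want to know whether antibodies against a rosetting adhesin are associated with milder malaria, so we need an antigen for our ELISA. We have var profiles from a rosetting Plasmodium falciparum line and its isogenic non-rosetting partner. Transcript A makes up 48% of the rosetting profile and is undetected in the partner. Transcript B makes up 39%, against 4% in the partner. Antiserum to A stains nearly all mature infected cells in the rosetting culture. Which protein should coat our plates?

We cannot choose yet. Most of you picked A, which assumes that each cell displays one PfEMP1. If these cells display two, selection for rosetting enriches both. A could then be unique to the line, cover almost every cell, and still be a passenger. B's low level in the partner does not rule it out, because a small minority of those parasites could be expressing the adhesin. Choose wrongly, and your whole survey measures antibodies to the wrong protein.

So make the NTS-DBLα domains of A and B together. Incubate each with uninfected erythrocytes at 100 µg/ml for an hour on ice, and measure binding by flow cytometry beside known rosetting and non-rosetting domains. Raise IgG against both, stain both lines, and test rosette disruption at 0.1–100 µg/ml for an hour at 37°C, including IgG against an irrelevant variant. Coat your plates with the variant for which staining, binding and disruption agree.

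One variant per cell remains the norm, and evidence for co-display is thin. You can check your own culture by two-color staining.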